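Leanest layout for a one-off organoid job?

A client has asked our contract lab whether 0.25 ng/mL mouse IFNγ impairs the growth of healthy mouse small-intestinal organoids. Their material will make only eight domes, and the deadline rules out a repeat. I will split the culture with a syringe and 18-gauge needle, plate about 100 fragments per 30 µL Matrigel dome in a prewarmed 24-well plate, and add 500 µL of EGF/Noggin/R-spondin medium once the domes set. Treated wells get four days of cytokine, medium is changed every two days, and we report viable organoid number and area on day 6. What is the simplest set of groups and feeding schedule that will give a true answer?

Eight domes can support one comparison at one dose. Four vehicle and four treated domes, each in its own well, give useful replication, whereas extra doses or a killing control would weaken the comparison the client requested. The dome is the unit of analysis, because organoids within it share their conditions.

Four days of cytokine must then be placed within six days of culture. Starting at plating would expose freshly sheared fragments while they are still sealing and recovering. A loss could then reflect impaired recovery from injury, even if intact organoids tolerate this low dose. That schedule would also leave two cytokine-free days in which survivors could catch up before measurement. Starting on day 2 allows the fragments to form closed organoids, coincides with a scheduled feed, and carries exposure through to the readout, at no cost in material.

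Needle splitting gives uneven fragment numbers and sizes, but plating from one mixed suspension and allocating wells randomly prevents this from systematically favouring either group. Cytokine decay is adequately covered by replacement after two days, and a small Matrigel dome should not exclude a protein of this size. The medium leaves the organoids dependent on their own Paneth cells for Wnt, but any damage to those cells would be part of the effect being measured, so supplementation is unnecessary.

Randomise four domes to vehicle and four to IFNγ. Grow all eight in cytokine-free EGF/Noggin/R-spondin medium until day 2, avoiding the risk of measuring sensitivity to splitting injury. Feed on days 2 and 4 with fresh medium containing vehicle or 0.25 ng/mL IFNγ, then compare viable number and area per dome on day 6. This should reliably reveal substantial impairment in this culture, although a subtle effect could be missed.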